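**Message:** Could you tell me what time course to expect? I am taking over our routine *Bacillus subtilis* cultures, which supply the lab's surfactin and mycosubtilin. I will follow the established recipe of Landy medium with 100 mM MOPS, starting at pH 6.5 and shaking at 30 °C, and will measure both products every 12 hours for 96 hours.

**Reply:** So much buffer always catches my eye, since a weak inhibitor becomes a strong influence when there is enough of it. Ammonium acetate, for instance, slows the enzymatic building of iron-sulfur clusters during mass spectrometry, possibly by tying up iron. The counterpart for your organism is 100 mM MES, which can lower mycosubtilin about sixfold and make a good producer look poor.

That penalty, however, is relative to MOPS alone at pH 6.5, which you already use and which supports both products. Go ahead unchanged. Expect pH to wander by nearly a unit. Surfactin may stay low for two days before climbing, and mycosubtilin may reach tens of milligrams per litre, depending on strain. Your schedule should capture both.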